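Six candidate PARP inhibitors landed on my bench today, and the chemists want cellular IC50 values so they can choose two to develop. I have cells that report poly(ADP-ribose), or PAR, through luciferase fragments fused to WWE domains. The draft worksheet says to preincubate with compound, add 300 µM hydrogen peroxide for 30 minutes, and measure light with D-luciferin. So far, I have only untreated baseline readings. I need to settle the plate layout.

Every IC50 will depend on the gap between stimulated and inhibited wells, so I must fix the stimulus first. The worksheet uses a blot-sized dose. These reporters brighten from roughly 12.5 to 50 µM peroxide and are suppressed above that. At 300 µM, I could be fitting curves to almost no response.

That range rests on one cell line, so I will check ours with doubling doses from about 3 to 200 µM. I will treat for 30 minutes, switch to medium with 150 µg/mL D-luciferin, and read four minutes later. I will choose a point where light is still climbing, probably 25 µM.

A compound could also win simply by dimming luciferase. I will therefore repeat each inhibitor series in matched cells with the nonbinding R163A WWE mutation on the N-terminal fragment. For both lines, I will calculate mean treated light divided by mean vehicle light. Loss of sensor induction with a steady mutant earns an IC50 fit. Concentrations that dim both lines get flagged as interference and stay out of the ranking.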